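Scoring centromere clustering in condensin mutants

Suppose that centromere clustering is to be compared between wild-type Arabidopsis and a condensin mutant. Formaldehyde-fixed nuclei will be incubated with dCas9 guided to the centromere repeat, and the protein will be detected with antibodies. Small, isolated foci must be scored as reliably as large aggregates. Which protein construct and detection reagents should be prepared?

Use dCas9 with six ALFA tags at each terminus (6+6), detected with an anti-ALFA minibody and a fluorescent secondary antibody. Measured against labelled tracrRNA, signal climbs nearly in proportion to tag number from three to twelve. Expect 6+6 to give about twice the signal of 3+3 and five times that of a single tag.

Stopping early for fear of diminishing returns therefore sacrifices brightness. Spacing is no substitute, since GGGGS linkers do not measurably improve six N-terminal tags. Retain them in 6+6 nevertheless, as its performance without them is unknown. Twelve tags at each end appear to give weaker centromeres and more background, but this is a visual impression with no confirmed cause.

Before scoring mutants, apply equimolar, gel-checked 3+3 and 6+6 to wild-type nuclei, using Atto550 tracrRNA, an Alexa 488 secondary and a no-guide control. Keep exposures identical, and record green, red and background separately. If the ratio improves mainly through loss of red, re-purify or use 3+3. If green approximately doubles with the other two stable, score both genotypes with 6+6.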